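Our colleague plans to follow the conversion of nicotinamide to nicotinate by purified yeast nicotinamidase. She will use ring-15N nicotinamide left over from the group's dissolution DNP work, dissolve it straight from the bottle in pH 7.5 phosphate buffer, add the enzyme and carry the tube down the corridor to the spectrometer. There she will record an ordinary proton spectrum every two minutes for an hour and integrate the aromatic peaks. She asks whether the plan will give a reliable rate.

A hasty review would reject her buffer and prescribe pH 13, spoiling a sound assay. That much base would probably inactivate the enzyme, and it slowly hydrolyzes nicotinamide to nicotinate, the very product she is measuring.

The worry belongs to hyperpolarized samples. In at least one dissolution DNP setup, ring-15N nicotinamide loses its signal during transfer at pH 7.5–8 but keeps it at pH 12–13. Labs differ on this, so anyone polarizing the compound should compare both routes on their own equipment, counting any loss from neutralization.

Her material, however, comes straight from the bottle, and her proton spectra rely on thermal polarization. That builds up inside the magnet and recovers between scans, so there is nothing to lose in the corridor.

The usual precautions are enough. She should hold the temperature steady, allow full relaxation between scans, integrate resolved substrate and product peaks, and include a tube without enzyme. The early slope of product concentration against time gives the rate. The plan is approved with the pH 7.5 buffer as written.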